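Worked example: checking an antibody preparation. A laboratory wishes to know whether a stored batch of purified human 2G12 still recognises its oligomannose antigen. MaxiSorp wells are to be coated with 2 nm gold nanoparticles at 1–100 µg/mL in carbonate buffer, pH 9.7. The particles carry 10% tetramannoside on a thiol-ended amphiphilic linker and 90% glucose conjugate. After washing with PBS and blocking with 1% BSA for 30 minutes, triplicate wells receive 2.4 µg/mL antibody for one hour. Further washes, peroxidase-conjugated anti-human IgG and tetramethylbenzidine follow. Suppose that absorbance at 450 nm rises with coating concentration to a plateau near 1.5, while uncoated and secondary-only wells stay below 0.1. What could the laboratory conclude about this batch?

Let's ask what else could make these wells yellow. Gold can catalyse tetramethylbenzidine oxidation, and the secondary antibody could stick to the particles, but either would show in coated secondary-only wells. Those stay below 0.1. The uncoated wells likewise exclude appreciable binding to plastic or BSA. Carbonate at pH 9.7 should leave the glycosides and gold–thiol attachment largely intact, and the antibody arrives only after it is washed away.

Could 2G12, perhaps aggregated in storage, stick to the gold or linker? Our controls don't directly test that. However, the core is covered by a dense monolayer with sugars facing outward, the wells are blocked, and the antibody is only about 16 nM. Nonspecific sticking would have to supply most of an absorbance of 1.5, which is unlikely, whereas clustered oligomannose is exactly what 2G12 binds. Glucose-only particles would offer an optional confirmation.

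We can reasonably conclude that this batch still recognises its oligomannose antigen. The plateau probably reflects saturation of the coating or detection, so it doesn't give us affinity or the fraction of antibody still active. To claim undiminished potency, we would titrate the batch against a reference lot.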